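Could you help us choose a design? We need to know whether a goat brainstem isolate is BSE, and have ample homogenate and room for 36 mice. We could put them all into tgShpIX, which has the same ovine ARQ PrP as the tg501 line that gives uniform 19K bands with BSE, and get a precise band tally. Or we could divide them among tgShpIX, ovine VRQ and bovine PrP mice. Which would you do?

Your first design rests on one identifying feature, whose reliability was established in another host. Features like that often turn out to be shared once the setting changes. Two surface proteins that together mark mostly conventional helper T cells in blood also mark regulatory-like cells in breast tumours, possibly cells in transition, so the blood rule misfiles them.

Here, reading 21K as scrapie could make you dismiss real BSE or allege contamination. Even reference goat BSE gives a 21K minority in tgShpIX, perhaps because of expression level or background. Matching PrP sequence doesn't guarantee matching blots, and extra mice won't remove the ambiguity.

Divide them, using aliquots of one homogenate, and arrange BSE and scrapie references for each line. Type every positive brain individually. For each line, multiply the fraction positive by a survival score, which falls from 1.00 for a mean below 200 days to 0.17 at 600 or more. Flag BSE if VRQ mice score below both others, a pattern that rests on one reference isolate. Exclude it only when both profile and blots support scrapie.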